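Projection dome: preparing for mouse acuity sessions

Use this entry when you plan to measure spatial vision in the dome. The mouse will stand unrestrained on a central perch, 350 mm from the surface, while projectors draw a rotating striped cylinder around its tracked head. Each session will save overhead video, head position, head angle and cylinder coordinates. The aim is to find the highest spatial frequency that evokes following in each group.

These recordings come from a two-way exchange, in which the head positions the image and the image acts on the mouse. When a cylinder recenters too quickly, mice appear agitated, and sometimes each jerk produces a shift that brings another jerk. This is known from a four-monitor arena with young male C57BL/6J mice. Our dome couples head and image in the same way, so prepare for it instead of simply selecting the fastest response.

1. Apply a moving average to the position that centers the cylinder. Abrupt shifts probably startle the animal, though tracking jumps may be the true cause, and averaging blunts both.
2. Exclude stripe rotation and scoring angles from this average, because they are the stimulus and response you want to measure.
3. Log head and center with a live mouse on the perch. A replay cannot respond to the projection.
4. Widen the window gradually until jerks and shifts stop provoking each other. This step matters most. Twenty frames is workable, but its duration changes with frame rate, so go by behavior.
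5. Divide the head's offset from the center by 350 mm to estimate the largest spatial frequency error. A 7 mm offset gives about 2%.
6. In a few mice, interleave repeated one-minute trials with unfiltered, filtered and stationary centers. Count startles and loops on video, because tracker faults can imitate jerks. If stationary trials show agitation, look for another disturbance first.

Is the filter certain to work here? No. It stops the loop and yields normal acuity in the monitor arena, but that isn't established for domes, nor is it proven better than improved tracking. Step 6 tells you whether it helps, without revealing why.

Omit the filter only if unfiltered trials are consistently as calm as stationary ones. Otherwise, adopt the shortest window that reaches that calm and hold it constant across groups.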